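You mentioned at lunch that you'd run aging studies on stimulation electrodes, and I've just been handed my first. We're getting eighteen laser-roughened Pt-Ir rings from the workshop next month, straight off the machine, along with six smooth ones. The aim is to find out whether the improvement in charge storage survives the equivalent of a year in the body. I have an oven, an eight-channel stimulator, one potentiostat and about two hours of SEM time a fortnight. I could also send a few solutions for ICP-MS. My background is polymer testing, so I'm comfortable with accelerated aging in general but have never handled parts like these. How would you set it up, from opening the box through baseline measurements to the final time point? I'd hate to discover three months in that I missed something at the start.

Clean and stabilize the rings before taking baselines, because loose laser debris adds charge storage and its loss would look like aging. Avoid sonication: even a minute can break off the texture itself, lowering your baseline while the surface still looks intact. Ask the workshop for CO₂-snow cleaning, which removes less texture. Damage varies with laser settings, so check identical spots on one ring by SEM before and after. Failing that, soak in detergent, isopropanol and deionized water, and let cycling shed the debris. Handling only the edges, weld on platinum leads and insulate the joints.

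Cycle in deaerated PBS from -0.6 to 0.8 V versus Ag/AgCl at 50 mV/s until scans overlap. Then record charge storage, impedance and voltage transients, and image spots you can find again.

I'd pulse six rough and two smooth rings, soak nine and three unpulsed, and keep the remainder dry. Use separate sealed PBS vials, plus a blank. Assuming rates double per 10 °C, 92 days at 57 °C represents a year. Heat doesn't replace pulses, so use the intended charge per phase and four times the daily pulse count, checking that potentials stay within those limits.

Remeasure at room temperature on days 1, 3 and 7, then fortnightly, replacing the PBS and acidifying the old solution for ICP-MS. Use carbon counters so they contribute no platinum.

Finish by repeating all baselines and comparing the rough to smooth ratio. Trial a joint in the oven now, since leaking insulation exposes metal and can hide a real loss.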